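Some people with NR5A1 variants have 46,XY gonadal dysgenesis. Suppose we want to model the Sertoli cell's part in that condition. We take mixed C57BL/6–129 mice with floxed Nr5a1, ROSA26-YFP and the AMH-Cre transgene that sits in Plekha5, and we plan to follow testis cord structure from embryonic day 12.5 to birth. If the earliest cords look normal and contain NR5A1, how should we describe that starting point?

You might call it untouched by Cre, but in these animals the reporter has already labeled practically all Sertoli cells by day 12.5, ahead of expectation. NR5A1 is still there, and vanishes by day 13.5. Now, labs disagree on the timing, so you check your colony. Stain for YFP at days 12.5 and 14.5, using Cre-positive reporter embryos with normal Nr5a1 alleles, and compare how many of the Sertoli cells are positive. Follow the protein with its own stain. Need the onset, but day 12.5 is labeled? Try going younger. Meanwhile, assume Cre is already working.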